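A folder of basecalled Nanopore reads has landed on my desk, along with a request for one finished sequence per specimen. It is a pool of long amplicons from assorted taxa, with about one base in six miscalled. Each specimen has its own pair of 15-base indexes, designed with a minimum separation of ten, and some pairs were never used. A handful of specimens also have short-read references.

My first instinct is to keep every read I can, and on paper four edits works because 2 × 4 + 1 is less than ten. But that arithmetic covers only an index found in the right place with four errors at most. My reads can be worse, the search can latch onto adjacent sequence, and insertions and deletions make indexes more alike. Nor can I trust the consensus to absorb strays. Mixed bins can leave it something like ten times less accurate. Clean assignment has to come first, with any extra depth coming from the sequencer.

I'll begin by insisting on both indexes, each within two edits, and set the primer allowance independently. Next I'll filter on length and quality and tally what survives. Thirty reads is my lower limit, and 100 or more is the goal. Ten might name a species, but I wouldn't trust every base. Specimens that miss 30 get one pass at three edits. If that fails, I'll request a rerun.

Before assembly, I'll search each bin against a local reference library. Finding other members of this pool would point to crossover. Finding fungi or food would suggest co-amplification, which no index setting fixes. Then I'll draft and polish.

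These numbers come from limited experience with older chemistry, so I need my own checks. I'll sweep the edit allowance, watch the fraction of reads landing in unused pairs or wrong taxa, and stay below any sharp rise. I'll score consensuses against the short-read references with and without indels, hoping for one or two errors per thousand bases. If loosening alters a well-covered sequence, I'll favour the strict version.

Finally, I'll take repeated random draws of 10, 30, 100 and 300 reads from the deepest referenced specimens and assemble each. If error hasn't flattened by my planned depth, we need more data. Should strict matching prove too wasteful, I'll suggest more widely spaced 20–30-base indexes next time.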